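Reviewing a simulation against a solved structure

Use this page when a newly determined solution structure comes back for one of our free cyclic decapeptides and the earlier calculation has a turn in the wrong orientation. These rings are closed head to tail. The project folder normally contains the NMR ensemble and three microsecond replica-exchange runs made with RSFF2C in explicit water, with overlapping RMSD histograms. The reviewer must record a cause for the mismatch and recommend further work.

1. Withhold any verdict on the water. RSFF2C derives from Amber14SB, and with either one, joint flips of neighboring ψ angles can stall. Histograms then overlap because every run meets the same obstacle.
2. List the φ, ψ and ω differences at the turn and view their time series. Without return trips, the populations are unequilibrated, however good the exchange rate.
3. Extend the ladder upward until those angles cross repeatedly, leaving the energy model alone. This is the cleanest test, because better sampling cannot change true equilibrium populations at 300 K. A fading cluster therefore indicates a trap.
4. In separate jobs, switch to simulated tempering and to Amber96, so that sampler and parameter effects can be told apart.
5. Record a model error only when the wrong turn dominates despite two-way crossings. Until tested, record probable, unconfirmed trapping. The mechanism has been examined in little depth, so rely on your own traces.
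6. Recommend clustering equal samples from several protocols for future predictions, since they are more apt to share the native basin than a spurious one.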